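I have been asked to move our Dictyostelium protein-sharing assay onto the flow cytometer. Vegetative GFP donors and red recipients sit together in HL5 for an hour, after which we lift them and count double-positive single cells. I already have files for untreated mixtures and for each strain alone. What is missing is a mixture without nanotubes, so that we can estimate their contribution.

The usual first choice would be latrunculin B. In these amoebae, however, 10 µM boosts tube numbers around 25-fold, perhaps helped by microtubules, and the cytometer would never show me that. Tubes form in latrunculin A too.

I will use 50 µM cytochalasin D throughout the incubation and subtract that signal from matched vehicle, calling the remainder cytochalasin-sensitive transfer. Since the evidence is slim, I will first image live sister wells. Latrunculin B should give abundant tubes, whereas cytochalasin D, with or without it, should leave none visible.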